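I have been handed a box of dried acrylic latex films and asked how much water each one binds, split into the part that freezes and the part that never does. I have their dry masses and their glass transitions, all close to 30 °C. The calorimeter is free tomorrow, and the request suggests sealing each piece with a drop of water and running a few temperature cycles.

What catches my eye is that these films are dry and barely out of the glassy state even when warmed. Water probably cannot get far into them during a few cycles. Tomorrow's run could show no freezing bound water and miss up to half of the total bound water, so I will move the booking.

Today I will weigh matched dry pieces and submerge them in plenty of deionized water at room temperature for seven days. Daily weighing of spares will tell me whether uptake levels off. If it does not, I will label the results as seven-day values.

Then I will seal and weigh each wet piece, heat, cool and heat between −60 and 60 °C at 5 °C/min, and integrate the next cooling scan. Peak heat divided by a stated crystallization enthalpy gives free water near −20 °C and freezing bound water around −40 to −50 °C. Total water minus free water is bound water, and removing the freezing bound share leaves nonfreezing water. If the cold peak is absent, I will soak longer before writing zero.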